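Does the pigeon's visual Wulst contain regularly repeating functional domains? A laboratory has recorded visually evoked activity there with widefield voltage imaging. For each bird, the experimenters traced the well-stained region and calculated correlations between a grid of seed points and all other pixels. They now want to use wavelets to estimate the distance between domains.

Start with pixels that share one signal of variance S and carry independent noise of variance N. Any two have correlation

r = S/(S + N),

whatever their separation. Tracing a region turns this into a map equal to r inside and zero outside.

A wavelet's positive and negative lobes cancel over a constant field, but fail to cancel where they cross the border. Some wavelength therefore wins, although nothing repeats. Changing r scales all responses equally, leaving the winner dependent on the tracing and search settings. Birds with similar tracings will agree.

That winner is the baseline a real estimate must be tested against. Fill each bird's tracing with r and apply the same fit. Mean subtraction would erase this baseline, so in that case use a smooth, aperiodic decay with matched noise.

For n birds, take the real-minus-baseline differences d and calculate the 95% interval, mean(d) ± t × SD(d)/√n, with n − 1 degrees of freedom. Infer spacing only when it excludes zero and patches visibly recur. Anything less leaves the question open.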